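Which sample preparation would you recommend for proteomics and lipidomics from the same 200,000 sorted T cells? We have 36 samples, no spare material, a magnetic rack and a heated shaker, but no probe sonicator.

I'd use a single-phase butanol/acetonitrile extraction with on-bead digestion, which minimises transfers and needs no probe.

1. Wash cells in protein-free PBS, pellet and remove the liquid.
2. Add 100 µL cold butanol/acetonitrile/water (3:1:1) with lipid standards, then 100 µg washed magnetic SP3 beads. Vortex and chill for 15 minutes.
3. Magnetise and transfer the lipid supernatant to glass.
4. Wash beads with 80% ethanol. Add 30 µL of 1% deoxycholate in 100 mM TEAB with 10 mM TCEP and 40 mM chloroacetamide, and heat at 95 °C for 5 minutes.
5. Cool, add 0.2 µg trypsin/Lys-C and shake overnight at 37 °C.
6. Remove beads, acidify, spin and StageTip.

Rehearse on unsorted cells, comparing protein counts against unmodified silica beads with heat-stable rapid trypsin (1:10, its own buffer plus TCEP/chloroacetamide, 60 °C, 40 minutes). Avoid plain room-temperature digestion, which may leave aggregates undigested. Randomise and include sheath fluid blanks. MTBE extraction gives cleaner lipids but risks losing the tiny pellet.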